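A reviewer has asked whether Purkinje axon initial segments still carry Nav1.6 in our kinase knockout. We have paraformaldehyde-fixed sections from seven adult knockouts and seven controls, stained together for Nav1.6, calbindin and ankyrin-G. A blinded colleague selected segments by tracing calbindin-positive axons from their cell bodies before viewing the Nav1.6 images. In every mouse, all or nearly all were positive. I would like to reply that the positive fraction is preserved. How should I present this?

Your existing sections support that reply. Paraformaldehyde or a weak antibody causes trouble by making segments that contain Nav1.6 appear negative, sometimes more often in one group. An apparent deficit would therefore call for glyoxal fixation and a better antibody before interpretation. You detect the channel in virtually every segment of both genotypes, so there is no meaningful undercount and no reason to prepare new animals.

Work out 100 × positive segments / traced segments for each mouse. Plot all fourteen values, state how many segments contributed to each, and give the genotype difference with a confidence interval, treating the animal as the unit. Add representative images and your usual antibody specificity controls. Explain that segments were chosen by continuity with Purkinje cell bodies, without reference to Nav1.6, since this shows that neighboring granule cell segments were excluded and negative segments could have been counted.

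Keep the wording to the proportion of segments containing Nav1.6. The counts do not establish equal amounts of channel or equal sodium current.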